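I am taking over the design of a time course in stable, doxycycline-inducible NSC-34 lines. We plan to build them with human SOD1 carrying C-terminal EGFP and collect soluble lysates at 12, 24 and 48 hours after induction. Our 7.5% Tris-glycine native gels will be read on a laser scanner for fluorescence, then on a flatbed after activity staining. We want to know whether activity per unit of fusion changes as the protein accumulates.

Inducible expression and different scanners leave me with the same proteins in the same gel as a transient transfection would. SOD1-EGFP crowds the endogenous mouse band too closely for sound densitometry in NSC-34 lysates, and the laser won't see the mouse enzyme. Early samples worry me most. Host clearing divided by a little fluorescence could look like very active fusion, followed by a false decline as expression climbs.

That makes the tag the thing to change before we select any lines. Experience with SOD1-tdTomato shows that its clearing can be quantified apart from the host's. I can't claim from this that the tags were compared for accuracy, or that dimerization and activity stay the same.

Each harvest needs doxycycline-treated, untransfected parental cells alongside it. I'll use pH 8.8 for both the 4.5% stacker and the 7.5% resolver, and run at 4°C with 60 V for 30 minutes, then 125 V for 2.5 hours. Each gel gets scanned, stained and scored as fusion clearing per matching fluorescence, without the mouse band. We'll build the lines with tdTomato.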